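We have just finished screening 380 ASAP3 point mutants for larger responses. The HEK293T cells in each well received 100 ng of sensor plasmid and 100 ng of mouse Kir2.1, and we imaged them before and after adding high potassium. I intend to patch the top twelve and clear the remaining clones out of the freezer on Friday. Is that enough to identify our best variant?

Keep all the clones. Kir2.1 costs ASAP3 about half its signal and moves its midpoint positive through an effect that needs no conduction. Single mutations can change that susceptibility, so your top twelve may simply be the most resistant, while your best sensor sits further down.

1. Replace Kir2.1 with Kir2.2, choosing the plasmid amount from measured resting potentials.
2. Patch ASAP3 and a few high, middle and low scorers, with and without Kir2.2, between −120 and +80 mV.
3. Normalize to −120 mV and fit a Boltzmann curve per cell, disregarding midpoints from nearly flat traces. Compute ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone).
4. Check that ΔF does not fall as current density at −120 mV grows. If it does, a nonconducting channel will distinguish interference from clamp error.
5. If losses and shifts are slight and the order holds, rescreen all 380. This is the step that recovers overlooked variants.

Should Kir2.1 prove indispensable, try the equivalent of the protective rEstus mutation A79W, testing its curve and kinetics in ASAP3 first.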